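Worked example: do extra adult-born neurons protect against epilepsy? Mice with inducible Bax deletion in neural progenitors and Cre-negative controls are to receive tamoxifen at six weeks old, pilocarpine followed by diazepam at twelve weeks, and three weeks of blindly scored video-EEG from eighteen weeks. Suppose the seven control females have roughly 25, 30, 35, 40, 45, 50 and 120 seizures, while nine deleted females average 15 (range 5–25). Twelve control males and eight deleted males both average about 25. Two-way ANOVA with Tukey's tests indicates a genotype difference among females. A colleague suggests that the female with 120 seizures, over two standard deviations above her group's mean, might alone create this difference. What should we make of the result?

ANOVA and Tukey's tests judge differences between group means against the scatter within groups. An extreme value affects both: it pulls its group's mean outwards, which widens the difference, and it inflates the error variance, which makes that difference harder to detect. For one mouse to create this effect, the remaining control females would have to look much like the deleted females.

We can check that directly. All seven controls total 345 seizures, for a mean of about 49. Without the female with 120, the other six average 37.5, still two and a half times the deleted females' mean of 15. The control median barely moves, from 40 to 37.5. Moreover, every control female had at least 25 seizures and every deleted female had at most 25, so the groups meet only at their edges. A comparison by ranks would be just as strong if the highest count were 51.

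Setting that mouse aside also cuts the control standard deviation from roughly 32 to 9, leaving a gap of about 22 seizures that is large relative to the scatter among females. The exact Tukey p value would depend on the males' scatter too, because the error term is pooled, but the separation of the females is clear from their counts. She enlarges the estimated reduction, from about 60% to 70%, without creating it. Seizure counts are commonly skewed to the right, and lying two standard deviations above the mean is no reason in itself to discard a valid observation.

The animal should stay in, and the result stands. Females with Bax deleted in neural progenitors had substantially fewer spontaneous seizures than control females, while males showed no apparent benefit, averaging about 25 with either genotype. This supports a protective effect of increased survival of adult-born neurons in females in this model.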